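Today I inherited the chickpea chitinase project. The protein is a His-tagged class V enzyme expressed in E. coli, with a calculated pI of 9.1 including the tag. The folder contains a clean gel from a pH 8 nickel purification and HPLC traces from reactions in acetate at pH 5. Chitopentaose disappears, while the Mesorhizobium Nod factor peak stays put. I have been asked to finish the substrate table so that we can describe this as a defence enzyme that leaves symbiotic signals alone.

Can I enter "not cleaved" yet? The chitopentaose trace tempts me, but an enzyme can pass that control and still give a false negative on Nod factors after this routine. The acidic assay might be unsuitable, or the protein might be unstable near its pI. Nobody has isolated the cause, so I will change extraction, handling and assay together.

I will lyse cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5, further from the pI. After washing the resin with 20 mM imidazole in that buffer, I will elute in 1.5 resin volumes with 600 mM imidazole, readjusted to pH 7.5.

The next additions cannot wait, so I need them ready. The eluate gets an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. That should take about 0.47 volumes, which I will check on blank buffer. I will then estimate concentration against BSA on a gel and use the protein fresh. There is no need to dialyse if I dilute it strongly.

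Each 100 µL reaction needs 25 mM potassium phosphate at pH 7.0, 0.5% DMSO, 10 µg/mL BSA, 60 µM Nod factor and 0.25 µg/mL enzyme. An identically treated empty-vector preparation will reveal any host activity. After 12 hours at 37 °C, I will extract with 100 µL n-butanol, dry the upper phase and dissolve it in minimal DMSO. Then I will run C18 HPLC in 35% acetonitrile with 40 mM ammonium acetate and identify acylated fragments by mass spectrometry.

These conditions are only established for a single enzyme, and some relatives work at pH 5. If I still see nothing, I will split one fresh batch across pH 5, 6 and 7, try more enzyme with imidazole-matched controls, and test other Nod factors. The table entry stays blank until then.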